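Find phosphate on a protein after adding an enzyme, and you might conclude that the enzyme put it there. Yet proteins manufactured in E. coli can come with phosphate attached, probably by the bacterium's own enzymes. A familiar starting material, presumed empty, can supply the very signal being sought.

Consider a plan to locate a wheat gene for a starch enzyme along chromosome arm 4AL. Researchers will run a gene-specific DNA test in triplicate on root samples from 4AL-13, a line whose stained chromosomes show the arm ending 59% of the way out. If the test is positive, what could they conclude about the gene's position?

Here, too, emptiness is presumed, and anything left in the stock will register as a discovery. The wheat line corresponds to the bacterial protein, and surviving DNA from the arm's tip to its unexpected phosphate. This line does harbour such a scrap, too small to recognise by staining. A gene on it would be mapped much too far inward, three times over.

The researchers should test at least two more lines that keep longer stretches of the arm, one only slightly longer. The gene belongs to the inner region only if those contain it too. And because published arm lengths can misrepresent both what lines hold and which is longer, both should be worked out from many markers scored across the collection.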